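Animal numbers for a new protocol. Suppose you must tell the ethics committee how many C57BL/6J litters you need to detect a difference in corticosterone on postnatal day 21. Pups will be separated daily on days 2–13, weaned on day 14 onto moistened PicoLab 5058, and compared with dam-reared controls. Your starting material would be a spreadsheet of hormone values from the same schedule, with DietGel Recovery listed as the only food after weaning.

Base the request on chow-fed litters, and leave the spreadsheet's effect out of the calculation.

1. Expect little or no rise on your diet. Gel alone lowers day 21 weight and raises corticosterone, while moistened chow leaves both near control values.
2. Do not apply a discount to the gel effect. Even half of it may be far more than chow produces, leaving the study underpowered.
3. Estimate the difference from chow-fed and dam-reared litters, running a pilot if necessary. Average within each litter, because littermates are not independent.
4. Calculate about 16 × (SD/difference)² litters per group, using the standard deviation of litter means. This gives 80% power at two-sided α = 0.05. A difference of half an SD requires about 64 litters per group.
5. State the food's product, formulation, amount and feeding window, and any other chow access, because the number applies only to that treatment.
6. Request that number if it is feasible. If it is not, choose another primary outcome, or redesign around gel and describe the rise as diet-dependent.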